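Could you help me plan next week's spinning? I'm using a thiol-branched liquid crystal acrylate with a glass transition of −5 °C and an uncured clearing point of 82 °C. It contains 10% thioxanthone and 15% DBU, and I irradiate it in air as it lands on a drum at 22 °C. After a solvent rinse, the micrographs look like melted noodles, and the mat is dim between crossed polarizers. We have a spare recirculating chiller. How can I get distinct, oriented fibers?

Warm the drum surface to about 50 °C with an infrared lamp, and leave the chiller aside for now. Your fibers can flow until they gel, so both symptoms suggest slow curing. Heat apparently helps the cure more than it helps the flow, probably through faster propagation, more mobile chain ends and less oxygen inhibition. You will still be well below your clearing point.

On the first day, split one solution between a heated and an unheated run. Keep your initiator loadings, with the chamber near 26 °C, 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s.

Next, wash both mats in dichloromethane. Check fusion by electron microscopy and birefringence by polarized microscopy, because one can improve without the other. This pairing matters, as support for heating is only qualitative and the best temperature is unknown.

If the fibers still merge, supply more reactive ends by using shorter precursors with more branching. Finish by confirming your best mat with X-ray scattering and load-free thermal cycling.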